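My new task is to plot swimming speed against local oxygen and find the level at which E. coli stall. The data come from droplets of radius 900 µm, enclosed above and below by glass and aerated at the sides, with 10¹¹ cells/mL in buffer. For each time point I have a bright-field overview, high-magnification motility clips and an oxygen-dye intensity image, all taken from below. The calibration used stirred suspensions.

The stalled cells could corrupt my oxygen axis. In the anoxic centre they sink and block fluorescence, so I would pair zero speed with falsely high oxygen and overestimate the threshold. Stirred standards cannot be trusted to fix that. I will locate the dense core afresh in each bright-field overview, confirm stillness in the clips, and record it as inferred anoxic, outside the fit. I will convert intensity and pair it with speed only in the swimming shell, checking that oxygen nears zero at its inner edge.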